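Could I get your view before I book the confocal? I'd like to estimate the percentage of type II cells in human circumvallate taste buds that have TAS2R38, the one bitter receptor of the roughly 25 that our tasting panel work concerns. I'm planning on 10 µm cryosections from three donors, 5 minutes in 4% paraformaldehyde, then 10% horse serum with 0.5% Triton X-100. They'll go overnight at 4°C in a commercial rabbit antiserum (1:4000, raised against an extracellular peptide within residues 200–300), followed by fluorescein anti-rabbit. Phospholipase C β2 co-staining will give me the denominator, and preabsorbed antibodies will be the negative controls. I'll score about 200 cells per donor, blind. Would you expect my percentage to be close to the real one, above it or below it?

The first thing I'd weigh is whether the antiserum also sees other bitter receptors. They occupy overlapping sets of type II cells, so cross-reaction would inflate your count while looking convincing, and preabsorption would remove that staining too. However, TAS2R38 has no close human paralogue, and the extracellular loops are poorly conserved across the family. A substantial overcount would need a shared epitope, which seems unlikely and is easily checked by aligning the peptide. The common variants at residues 262 and 296 lie in transmembrane helices, so donor genotype probably won't affect binding to a loop.

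Next, Triton extracts membranes as well as opening them, and five minutes of fixation is light. Could it strip the receptor? Fixative reaches the whole of a 10 µm section quickly, and brief fixation followed by detergent is routinely compatible with staining membrane proteins. It also limits epitope masking. Since you are scoring cells as positive or negative, signal must fall to background before the count changes. I'd expect that only in the weakest expressers or in cells barely grazed by the section.

Finally, aldehyde and lipofuscin autofluorescence can mimic fluorescein. Your short fixation keeps the former low, while lipofuscin is granular, appears in several channels and persists after preabsorption, so few cells should be misclassified. The horse serum gives me no particular concern.

I'd expect your percentage to be close to the real one, with any bias slightly downward from faint cells. Book the confocal, use a non-rabbit antibody for phospholipase C β2, and count cells with a visible nucleus in well-separated sections. With 200 cells, sampling uncertainty is roughly five to seven percentage points either way per donor. If the supplier hasn't shown specificity, staining TAS2R38-transfected cells alongside cells expressing other family members will supply the evidence that preabsorption cannot.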